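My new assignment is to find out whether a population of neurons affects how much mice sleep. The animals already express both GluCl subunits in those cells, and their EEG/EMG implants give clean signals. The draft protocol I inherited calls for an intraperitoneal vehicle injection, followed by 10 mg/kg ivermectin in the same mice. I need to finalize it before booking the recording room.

I must settle the dose first. Ivermectin alone at 10 mg/kg can increase waking at the expense of NREM and REM, making any neurons look sleep-promoting. I'll try 5 mg/kg, since 2.5 may do nothing. That narrow window is thinly documented, so I need to verify both silencing in my cells and undisturbed sleep in β-only mice, which lack a working channel. Both groups will then get vehicle followed by ivermectin. I'll attribute to silencing only the change in two-subunit mice minus the change in controls.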